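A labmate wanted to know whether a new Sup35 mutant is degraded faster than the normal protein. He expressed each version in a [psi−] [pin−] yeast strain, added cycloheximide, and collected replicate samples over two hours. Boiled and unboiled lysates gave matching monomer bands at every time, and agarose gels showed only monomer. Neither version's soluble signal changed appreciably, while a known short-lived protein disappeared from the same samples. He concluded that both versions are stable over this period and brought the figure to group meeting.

The conclusion follows from the data. A level Sup35 signal needs more interpretation in cells carrying a weak prion variant. There, aggregates keep recruiting monomer after translation is blocked, and a level signal can mean that extra release is offsetting the capture. One would then compare after/before ratios with wild type and check whether inhibiting Hsp104 brings back a decline.

His strains are prion-free, however, and the gels confirm that soluble Sup35 accounts for the total. There are no polymer ends to capture monomer and no aggregate reservoir to replenish it. The soluble band simply tracks how much protein remains.

The ordinary analysis therefore applies. He should normalize each band to a stable loading reference, divide by the time-zero value, and plot the fraction remaining with the variation between replicates. The disappearance of the short-lived protein confirms that the translation block worked. A guanidine arm would add nothing to this question.

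He can report no detectable degradation of either version within two hours. Estimating their half-lives would require measurable decay.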